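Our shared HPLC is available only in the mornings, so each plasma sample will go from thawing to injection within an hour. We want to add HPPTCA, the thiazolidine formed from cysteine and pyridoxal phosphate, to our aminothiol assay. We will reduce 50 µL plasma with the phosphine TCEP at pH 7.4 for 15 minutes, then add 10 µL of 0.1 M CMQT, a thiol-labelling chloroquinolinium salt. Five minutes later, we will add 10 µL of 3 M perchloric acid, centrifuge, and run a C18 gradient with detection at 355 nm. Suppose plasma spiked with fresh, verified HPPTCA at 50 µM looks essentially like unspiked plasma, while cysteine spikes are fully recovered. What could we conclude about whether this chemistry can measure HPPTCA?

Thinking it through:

Full cysteine recovery shows that CMQT labels a free thiol in your plasma and that the product survives to the detector. Reagent shortage is also unlikely, since you add 1 µmol of CMQT against 2.5 nmol of HPPTCA and a few tens of nanomoles of plasma thiols. However, HPPTCA holds its sulfur in a ring as a thioether, so cysteine is no control for how quickly it reacts.

Could the spike simply have fallen apart into cysteine and pyridoxal phosphate? Complete breakdown before labelling would add 50 µM to a typical total cysteine of around 250 µM. That rise of about 20 percent should be visible with ordinary precision, so an unchanged chromatogram argues against it. A derivative could also be lost with the protein pellet or hidden under the reagent peak, which a single plasma injection cannot exclude.

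The larger risk is timing. Thiazolidines equilibrate with an open form bearing a free thiol, and CMQT can trap that sulfur only as it becomes available. TCEP reduces disulfides and does not directly open this ring. Adding perchloric acid, about 0.4 M at most, need not end the chemistry either, because acid can promote ring opening and excess CMQT remains in the supernatant, although thiol labelling is slower there. If conversion had a half-time of ten hours, for illustration, less than 7 percent would occur within your hour. You could see almost nothing from a vial that would give a substantial peak the next day.

You could therefore conclude only that this protocol does not detect HPPTCA within an hour. I am confident of that limit, though less sure that waiting will yield a usable derivative. Before rejecting the chemistry, run a time course on spiked plasma, unspiked plasma and HPPTCA in buffer, varying the hold both before and after acidification. Include reinjection of the acidified samples the next morning, looking for a new peak as well as extra cysteine.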